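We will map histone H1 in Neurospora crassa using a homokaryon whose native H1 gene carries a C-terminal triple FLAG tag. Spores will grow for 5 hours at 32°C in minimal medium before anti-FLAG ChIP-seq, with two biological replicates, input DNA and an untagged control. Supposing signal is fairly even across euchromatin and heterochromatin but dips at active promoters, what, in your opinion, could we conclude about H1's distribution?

If this map proved wrong despite clean controls, the first step to revisit would be the tagging. Input and untagged samples reveal technical bias and antibody background, but neither shows that H1-FLAG behaves like native H1. The basic C-terminal tail helps H1 bind chromatin, and FLAG is acidic, so some weakening is conceivable.

To change the conclusion, however, the tag would have to erase a real preference for particular domains while preserving chromatin binding and promoter depletion. That is unlikely for a short addition that leaves the globular domain and long basic tail intact. Expression from the native locus avoids overexpression, and the homokaryon contains no untagged H1 to outcompete it. Normal growth would offer only modest reassurance, since H1 loss is fairly mild in Neurospora, but there is no particular reason to suspect mislocalisation.

A second route to error is that flat signal might be mostly background. The planned controls address this, provided the tagged strain recovers clearly more DNA than the untagged one and the promoter dips persist after normalising to input.

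The reasonable conclusion is that, in these germinating spores, H1 is broadly distributed across euchromatin and heterochromatin, with no strong preference for either, and is depleted at active promoters. The dips fit the low nucleosome occupancy there, although histone H3 ChIP would be needed to claim less H1 per nucleosome. The map shows relative occupancy averaged over nuclei, so it does not establish that every nucleosome carries H1.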